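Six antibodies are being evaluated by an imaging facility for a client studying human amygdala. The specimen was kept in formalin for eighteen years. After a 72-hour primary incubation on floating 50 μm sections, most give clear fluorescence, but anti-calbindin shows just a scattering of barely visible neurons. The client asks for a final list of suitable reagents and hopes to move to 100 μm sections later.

**1. Why is it too early to strike calbindin off?**

Too little antibody may have reached the cells. After prolonged fixation this mimics epitope loss, and replacing the primary once or twice often brings them into view without antigen retrieval or tissue clearing.

**2. What should the facility run next?**

Staff should irradiate new sections in phosphate-buffered saline with ultraviolet light for 18–24 hours, dimming the tissue's own fluorescence. They then permeabilize, block and shake them in primary at the usual 1:200–1:250 for 72 hours at 4 °C. Crucially, another 72 hours in freshly made primary follows, before washing and two hours in secondary. The client's 100 μm sections should get three fresh primary baths and two secondary baths.

**3. When can the list be signed off?**

Since the benefit is documented mostly by appearance, staff should first image serial sections given one, two or three baths, plus a no-primary control, at fixed settings. Calbindin passes if recognizable neurons label uniformly from face to face, verified separately at each thickness. Failure after three baths calls for another calbindin antibody.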